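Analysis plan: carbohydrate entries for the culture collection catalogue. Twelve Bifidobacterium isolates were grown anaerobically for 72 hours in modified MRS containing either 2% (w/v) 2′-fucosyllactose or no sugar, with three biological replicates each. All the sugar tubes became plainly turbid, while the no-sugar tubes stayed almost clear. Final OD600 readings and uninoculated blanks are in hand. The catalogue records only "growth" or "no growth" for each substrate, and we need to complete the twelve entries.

We will subtract the blanks, compare each isolate with its own no-sugar control, and enter "growth" where all replicates clearly exceed that control.

A concentration series is needed when final OD is used to grade strains, because yield can fall at high sugar levels and make a strong grower look mediocre at 2%. This catalogue asks only whether growth occurred, and every isolate visibly grew. A higher yield at another concentration would change none of the entries. The existing cultures are therefore sufficient, and we will record the medium and concentration with the calls.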